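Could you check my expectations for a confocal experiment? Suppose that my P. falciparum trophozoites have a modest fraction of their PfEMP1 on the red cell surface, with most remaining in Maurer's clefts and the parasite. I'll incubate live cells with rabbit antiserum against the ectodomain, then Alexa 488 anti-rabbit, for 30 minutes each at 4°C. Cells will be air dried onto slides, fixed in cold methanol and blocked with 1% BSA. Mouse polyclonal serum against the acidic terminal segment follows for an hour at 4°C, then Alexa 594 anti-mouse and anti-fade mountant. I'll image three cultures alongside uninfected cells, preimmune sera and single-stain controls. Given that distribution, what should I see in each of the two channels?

Let's draw the red cell membrane with the ectodomain outside and the acidic terminal segment inside. While the cells are intact and cold, the rabbit antibody and its secondary reach only exposed ectodomains. Drying and methanol then open the cells, and the bound Alexa 488 stays in place. The mouse serum can now reach the tails in the parasite, in the clefts and under the surface.

What differs between our two channels besides location? Green comes from native protein and red from fixed protein, with different antibodies, dyes and detector settings. Those efficiencies will not cancel, and tails packed into knobs may be less accessible. That prevents us from reading a surface fraction from the green-to-red ratio, but it would not reverse the pattern, because most of the protein is internal anyway.

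The sera also differ in breadth. The tail is conserved, whereas the ectodomain is variant-specific, so parasites that have switched var gene may be red without being green. This should affect a minority in a recently selected culture, and more in an unselected one.

Could green get inside? We would need cells to be leaky during the live incubation, which should be uncommon with gentle handling at 4°C. An occasional cell with a bright green parasite is probably damaged. Our preimmune, uninfected and single-stain controls cover most other background and bleed-through.

So we should see Alexa 488 as a fine, often dotted surface signal on infected cells expressing that variant, with no specific internal staining. Alexa 594 should be strongest in Maurer's cleft puncta and in and around the parasite, with a weaker peripheral signal that may be hard to see. Overlap should be limited and mostly at the membrane. Since drying flattens the cells, surface green may spread across the whole disc and overlie red clefts without sharing their compartment.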